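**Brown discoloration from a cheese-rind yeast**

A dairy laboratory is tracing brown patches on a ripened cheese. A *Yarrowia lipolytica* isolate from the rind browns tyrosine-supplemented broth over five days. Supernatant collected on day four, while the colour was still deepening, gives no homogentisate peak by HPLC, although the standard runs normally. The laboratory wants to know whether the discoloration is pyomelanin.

**Likely cause:** The sample may have been taken too late. Free homogentisate can be almost exhausted while browning continues, probably because its oxidation products keep polymerizing.

**Remedy:** Regrow the isolate and collect at the very first visible tint, with further samples on either side at intervals of 12 h or less. Remove cells, add 100 µL of glacial acetic acid per mL, spin again and store at −20°C until analysis. This timing comes from bacteria, so use the series to check it in your yeast. Do not exclude pyomelanin on the day-four result.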